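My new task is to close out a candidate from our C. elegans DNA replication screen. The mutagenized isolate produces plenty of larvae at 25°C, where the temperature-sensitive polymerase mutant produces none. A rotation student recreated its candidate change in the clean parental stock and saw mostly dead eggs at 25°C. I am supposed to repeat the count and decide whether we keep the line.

Repeating only 25°C would leave me just as unsure. Other induced variants may have lifted the isolate over the survival threshold, and dead eggs cannot show me a partial improvement. I will find where parental eggs begin hatching by trying 24.5°C, 24°C and so on, then count hatching for the parent, isolate and recreated line together across that range, including 25°C. A real effect could emerge just half a degree down. The line stays unless it fails there and at the parental threshold, and reverting the change leaves the isolate's rescue intact.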